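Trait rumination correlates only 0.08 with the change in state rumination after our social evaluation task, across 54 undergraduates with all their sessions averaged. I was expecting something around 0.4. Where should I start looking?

Start with the change score. High trait ruminators often arrive already ruminating, so subtracting baseline removes much of the variation you're interested in. Their scores can also fall before the task starts, hiding a rise, so check change from a rating just before it too, if you have one. Correlate trait scores with baseline and post-task ratings separately. If both correlations are reasonable, that's probably your explanation, and I'd model post-task rumination from trait and baseline together. Difference scores are also noisy, so check how well people's changes agree across sessions.

Next, undo the averaging. When social evaluation is repeated, even weeks later, increases in rumination can nearly vanish and high ruminators may end below their opening baseline, so later visits could dilute or cancel a first-session relationship. Rising stress ratings don't rule this out. Plot each session separately, then test trait by session in a mixed model.

If neither helps, look at the measures. Check reverse scoring, ID matching, internal consistency, and scatterplots for floor effects or outliers. A depression-focused scale such as the Ruminative Responses Scale may predict thoughts about a speech poorly, so try its brooding subscale, or social anxiety if you measured it. Timing matters too, since almost everyone thinks about the task immediately afterward, and ruminators stand out by continuing. Next time, add ratings just before the task and after 10 and 30 minutes of quiet rest.

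Finally, 0.4 is optimistic for a trait predicting a change score. Your 95% interval runs from about -0.19 to 0.34, so a true correlation of 0.2 remains plausible, and detecting that would take roughly 195 people. If the checks come up empty, report the estimate with its interval and label the extra analyses exploratory.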